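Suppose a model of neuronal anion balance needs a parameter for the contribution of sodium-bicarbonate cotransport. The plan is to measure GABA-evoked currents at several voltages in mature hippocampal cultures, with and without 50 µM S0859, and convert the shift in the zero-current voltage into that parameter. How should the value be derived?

First, discard this treatment as the parameter's source. Current follows I = g(V − E), so estimating the reversal potential E requires a measurable response. Here, S0859 blocks postsynaptic GABA-A responses within minutes. As currents vanish, their zero crossing becomes unreliable, and so does anything calculated from it.

A different dose therefore requires recording GABA-A agonist responses before and during matched drug exposure. Assign a shift to the transporters only if those responses hold and an independent manipulation, such as genetic deletion, agrees. Until then, leave the parameter undetermined.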